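A marker is known to be specific only under the conditions in which someone has looked for exceptions. Pink tissue, for example, ordinarily identifies root nodules colonised by symbiotic bacteria. Yet chickpeas treated with cytokinin can make uncolonised imitations, coloured pink by an unidentified pigment. Scoring by colour then exaggerates colonisation, and it takes independent evidence, from stained sections, to separate the two.

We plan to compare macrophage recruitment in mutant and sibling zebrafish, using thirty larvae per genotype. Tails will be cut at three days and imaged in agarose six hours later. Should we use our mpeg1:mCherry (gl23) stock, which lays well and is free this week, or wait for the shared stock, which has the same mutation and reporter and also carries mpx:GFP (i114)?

The quicker option makes colour the sole evidence of identity, so any other cell of that colour is silently added. Red cells are our pink nodules, and neutrophils, whose recruitment peaks at six hours, supply the imitations. A mutation affecting only neutrophils could therefore pass for a macrophage defect. Closer inspection sorts out the nodules, but sharper red images will not sort out these cells.

Wait for the shared stock, because gl23 labels a subset of neutrophils. Expect around 14% of labelled wound cells to be double-positive with this pair, against around 2% with colour-swapped reporters.

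1. Select larvae with both reporters, and check bleed-through in single-transgenic siblings.
2. Collect two-channel stacks through the whole tail.
3. Call a cell double-positive only when both colours fill one outline in individual slices.
4. Report red-only cells as macrophages, and green-only plus double-positive cells as neutrophils.
5. Record the double-positive fraction for each genotype.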